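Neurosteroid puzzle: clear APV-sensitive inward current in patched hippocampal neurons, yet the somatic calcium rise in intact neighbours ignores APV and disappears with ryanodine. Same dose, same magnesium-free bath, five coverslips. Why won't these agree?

They needn't agree, because a somatic calcium signal can be dominated by stores and miss even substantial NMDA receptor influx. The likely reason is that somata are rich in ryanodine-sensitive stores, whereas NMDA receptors sit mostly on dendrites, whose current still reaches your pipette. My best bet is that the steroid enhances NMDA receptor current and separately releases calcium from stores. NMDA influx triggering the release fits poorly, since APV should then block both.

The next possibility is that the conditions differ more than the shared bath suggests. Unclamped neurons tend to burst without magnesium, and AMPA receptors and voltage-gated channels can supply trigger calcium for ryanodine receptors despite APV. Less likely, APV is being outcompeted by glutamate released during those bursts. Ryanodine can also empty stores by holding channels partly open, so its effect doesn't exclude release through IP3 receptors.

The quickest test is to reanalyse your recordings with separate masks for somata, neurites and all cellular area. A neurite rise that APV blocks and ryanodine spares would support two actions. If you see none, confirm that the mask detects an NMDA response and try several steroid concentrations. If it stays negative, check influx directly by ⁴⁵Ca uptake with and without APV, including APV alone.

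Next, image the somatic response in 1 µM TTX, 10 µM NBQX and 50 µM D-APV. If it disappears, test the blockers individually to find the activity driving it. If it survives, remove external calcium about a minute before application, substituting magnesium and adding 0.1 mM EGTA. Persistence then indicates store release independent of influx, whereas loss suggests another entry route, for which I'd try 10 µM nimodipine first. Check with 10 mM caffeine that the stores are still loaded, and confirm their involvement by depleting them with 1 µM thapsigargin on separate coverslips.

Then measure both signals in one cell, with about 100 µM indicator replacing EGTA in the pipette, imaging dendrites and intact neighbours too. Whole-cell dialysis can wash out the signalling needed for release, so an APV-sensitive dendritic signal with a somatic rise only in the neighbours would support two actions plus washout. Perforated patch with AM loading should then restore the somatic response.

Run a matched vehicle control and repeat across at least three cultures if those five coverslips came from one. Steroids stick to tubing, so use the same delivery line for both measurements and rinse it well.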